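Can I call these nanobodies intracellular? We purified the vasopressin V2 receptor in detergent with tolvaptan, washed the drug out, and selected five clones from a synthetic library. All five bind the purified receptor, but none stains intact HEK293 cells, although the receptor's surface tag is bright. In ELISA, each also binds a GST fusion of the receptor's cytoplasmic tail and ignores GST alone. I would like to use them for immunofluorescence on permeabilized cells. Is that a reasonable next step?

Best answer: Yes, treat them as intracellular binders and go ahead.

A blank stain on intact cells can mislead when your only other evidence is binding to whole receptor in detergent. Some nanobodies recognize the outer face on cells only while a particular drug occupies the pocket, often the drug used in purification. Clones with unknown epitopes therefore need staining with that drug and several others before anyone assigns them a side.

Your ELISA has already located the epitopes, however. All five clones bind the isolated cytoplasmic tail, which has no drug pocket, and the GST control excludes the fusion partner. An intact membrane keeps nanobodies away from that tail, and adding tolvaptan would not expose it. You have no need for a ligand panel.

Fix and permeabilize the cells as usual, titrate each nanobody, and run receptor-negative cells alongside. Look for signal that overlaps with the receptor tag. If a clone stains poorly, try gentler fixation, since fixatives can alter an epitope.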